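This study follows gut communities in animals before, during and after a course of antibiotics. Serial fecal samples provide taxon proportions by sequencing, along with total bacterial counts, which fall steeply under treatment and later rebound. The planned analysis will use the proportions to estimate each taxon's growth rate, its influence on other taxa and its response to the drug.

Before interpreting a log-ratio Lotka-Volterra fit, we will calculate the variance of total load divided by its overall mean. If it approaches or exceeds 1, we will leave growth rates uninterpreted. Although load multiplies only the interaction term, growth estimates can lose all agreement with an absolute-abundance fit, while interactions hold up fairly well and drug effects best. Evidence is sparse, and much higher variances are untested, so we will also fit absolute abundances, using ridge for both models, subtract the reference taxon's parameters, and correlate each parameter class separately.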